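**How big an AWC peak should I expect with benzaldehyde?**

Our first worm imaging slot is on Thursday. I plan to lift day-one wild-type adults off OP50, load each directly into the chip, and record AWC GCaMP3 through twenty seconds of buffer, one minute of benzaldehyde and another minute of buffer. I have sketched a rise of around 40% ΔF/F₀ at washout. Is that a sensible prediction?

**Best answer:** For that protocol, sketch a roughly flat line. The familiar washout peak depends on prior food deprivation, which is easy to overlook as routine handling. In adults just lifted off bacteria it can be effectively absent, so borrowing a starved trace and shrinking it still predicts a peak you probably won't see.

To get the rise, park the worms on a plate without food first. The necessary wait isn't established, so spend Thursday trying 0, 15, 30, 60 and 120 minutes, with ten or more fresh animals for each. Count chip time too, and keep the shortest wait that works reliably. Not every lab finds the same feeding dependence, and your zero-minute worms will show whether it holds for you.

Calculate (F − F₀)/F₀ against a fixed baseline, and compare individual peaks with buffer-only switches in equally starved worms. Both noise and spontaneous activity can pass for small responses. If fed worms stay flat while starved ones respond that same session, your sensor and odor lines are fine.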